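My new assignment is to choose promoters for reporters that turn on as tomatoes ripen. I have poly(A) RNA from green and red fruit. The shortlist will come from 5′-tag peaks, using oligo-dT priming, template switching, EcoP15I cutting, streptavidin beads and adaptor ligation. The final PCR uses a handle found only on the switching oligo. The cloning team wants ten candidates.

My shortlist needs well-covered peaks, so I cannot waste reads on primer byproducts. Biotinylating just the switching oligo is tempting, but unmodified oligo-dT can generate exactly those. I will order both with 5′ biotin-TEG and keep it on both primers when making double-stranded cDNA. The beads will also catch poly(A) ends, which lack the handle and should not amplify exponentially. Support for this fix is only qualitative, so before ranking promoters I will check what fraction of unfiltered pilot reads contains the primer sequence or its reverse complement.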